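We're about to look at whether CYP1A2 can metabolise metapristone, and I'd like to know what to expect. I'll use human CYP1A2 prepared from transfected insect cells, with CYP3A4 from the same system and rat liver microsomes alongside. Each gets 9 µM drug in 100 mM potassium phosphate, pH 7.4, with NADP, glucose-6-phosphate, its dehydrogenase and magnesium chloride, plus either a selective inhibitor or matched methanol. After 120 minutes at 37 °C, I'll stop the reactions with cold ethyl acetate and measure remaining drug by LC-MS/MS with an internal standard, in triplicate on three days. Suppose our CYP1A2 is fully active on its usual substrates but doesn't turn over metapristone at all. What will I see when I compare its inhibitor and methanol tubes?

A difference between these tubes requires something that both changes the measured drug and responds to the inhibitor. Insect-cell material could cause some background conversion, and metapristone could oxidise slowly or stick to membranes and plastic over two hours. However, both tubes contain the same preparation, buffer and regenerating system, so these losses should match. Insect-cell preparations have little endogenous P450 activity, and a background route would have to be both substantial and sensitive to the CYP1A2 inhibitor to mislead.

Methanol is matched, and ethyl acetate should stop and extract both reactions alike. The inhibitor itself could be extracted and suppress ionisation, but it would have to coelute and affect drug and internal standard unequally. That is unlikely with ordinary chromatographic separation.

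The inhibitor and methanol tubes should therefore contain the same amount of metapristone within assay scatter, with no sparing by the inhibitor. Both should be near the starting 9 µM after allowing for recovery, and any small shared loss would not indicate CYP1A2 metabolism. By contrast, CYP3A4 and rat microsomes should show more drug remaining with inhibitor wherever the targeted enzyme contributes appreciably to turnover.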